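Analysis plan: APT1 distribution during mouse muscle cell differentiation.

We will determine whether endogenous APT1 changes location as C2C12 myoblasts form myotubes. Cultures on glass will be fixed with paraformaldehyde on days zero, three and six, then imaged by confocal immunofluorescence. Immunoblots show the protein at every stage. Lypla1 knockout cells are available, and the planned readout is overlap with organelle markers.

Sample preparation will be settled before overlap is scored. Routine Triton staining can miss endogenous APT1 altogether, probably through epitope masking, which would leave us measuring background.

The candidate preparation substitutes denaturing retrieval for permeabilization. Quenched coverslips will spend 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA (pH 9.0), then 5 minutes immersed at 95°C. Cooling, three PBS washes and overnight blocking in 0.5% BSA will precede staining.

Support comes from human cells and a single antibody, and findings elsewhere are inconsistent. We will therefore test retrieval against 5 minutes of 0.1% Triton at each stage. A preparation qualifies only if its signal is absent from knockouts, cells stay attached, and TOM20 and GM130 show intact organelles.

Our working expectation is mainly mitochondrial staining. Resemblance to the Golgi and surface pattern of fluorescent fusions will not count as validation, since that pattern appears tag-driven. Gradient-purified mitochondria will provide an independent check. Weak cytosolic staining will not be interpreted as absence, because retrieval may extract soluble protein.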